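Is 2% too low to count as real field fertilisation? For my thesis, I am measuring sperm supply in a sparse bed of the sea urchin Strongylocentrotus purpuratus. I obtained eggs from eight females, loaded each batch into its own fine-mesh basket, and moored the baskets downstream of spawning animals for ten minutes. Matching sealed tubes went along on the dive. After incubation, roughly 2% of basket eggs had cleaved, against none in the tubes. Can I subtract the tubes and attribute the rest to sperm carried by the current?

A dividing egg does not show whose sperm reached it, so the interpretation depends on which sources were possible. In your baskets, the eggs came from female urchins. This species has separate sexes, the mothers contributed no sperm, and your subtraction is appropriate.

The same calculation can fail with hermaphroditic spawners that can fertilise themselves, such as some corals that release eggs and sperm in bundles. There, a few percent fertilisation can be entirely selfing even with negative sealed controls, and selfing may begin too late to show at the usual count. Those experiments need offspring genotypes, with the mother considered as a possible father. Yours has no parental sperm to distinguish from outside sperm, so go ahead with the ordinary analysis.

1. Calculate the proportion of cleaved eggs in each basket and its matching tube, using the same incubation time and scoring criteria. Count regular cleavage and leave out eggs that are merely breaking up from the fertilised tally.

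2. Subtract each female's tube value from her basket value. The tubes check for sperm contamination during handling and for development without sperm. Yours show neither, so the estimates stay as they are.

3. Average across the eight females and give a confidence interval with the female as the replicate. Eggs sharing a basket also share a mother and a parcel of water, so treating them as independent would overstate your precision.

4. Show the raw counts, because at 2% a handful of embryos can move a basket's estimate considerably.

5. State the exposure time, mesh size, distance from the spawners and current speed if you have it. Your estimate applies to eggs held in place under those conditions, and freely drifting eggs may fare differently.

You can then write that about 2% of the eggs were fertilised by sperm arriving from other animals. That conclusion needs no genotyping.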